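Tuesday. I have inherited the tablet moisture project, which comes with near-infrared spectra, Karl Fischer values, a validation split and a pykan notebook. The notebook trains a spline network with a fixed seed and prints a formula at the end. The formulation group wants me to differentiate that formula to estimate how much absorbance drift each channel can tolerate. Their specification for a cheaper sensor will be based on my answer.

My derivatives could belong to an accident of conversion. Even if the network's score repeats to six decimals, the next run might print a quite different formula.

I'll try about ten seeds and repeat three or more, including the weakest and my candidate, about six times each, saving everything. On validation tablets I'll compute each formula's R² with the network's outputs as the target, discard poor copies, and check moisture accuracy. Then I'll see whether the survivors imply similar tolerances. Training with Chebyshev edges would also let me differentiate the model itself, without converting.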